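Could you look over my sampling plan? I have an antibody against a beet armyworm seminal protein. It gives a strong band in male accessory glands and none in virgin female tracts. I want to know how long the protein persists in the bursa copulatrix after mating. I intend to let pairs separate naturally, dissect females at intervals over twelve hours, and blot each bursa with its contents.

Go ahead with natural matings and dissection. Collecting from females causes trouble when you want to assign spermatophore proteins to the male, or to ask whether processing needs the female, because her secretions are mixed into the sample. For those questions, you would remove her five minutes into copulation and let him complete the spermatophore externally. You are measuring persistence inside the bursa, so exposure to her secretions belongs in the experiment.

Pair virgins during the dark period and record when coupling starts and ends. Take your first samples immediately after separation, and space the early ones closely, since cleavage can be rapid. Use several females at each time. Snap-freeze each bursa with its contents after the same short handling delay, and extract with protease inhibitors.

Load an equal fraction of each bursa, alongside virgin male glands to show the starting size and a virgin female tract as the negative control. Follow the full-length band and any fragments separately. Report their loss as occurring within the female, leaving open which sex supplies the enzymes.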